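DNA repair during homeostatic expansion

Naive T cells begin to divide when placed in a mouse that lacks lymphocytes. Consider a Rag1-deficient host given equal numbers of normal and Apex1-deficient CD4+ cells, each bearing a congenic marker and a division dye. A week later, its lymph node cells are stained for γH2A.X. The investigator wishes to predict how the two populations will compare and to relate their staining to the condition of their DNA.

The normal cells are expected to stain more strongly. Reasoning that less repair must yield more γH2A.X overlooks the origin of the mark, which kinases deposit in response to breaks and stressed replication forks. Vigorous proliferation makes healthy T cells strongly positive. Apex1 itself creates breaks by cutting at abasic sites, so its absence plausibly removes one source of signal while lesions accumulate. Deficient cells also divide less and undergo more apoptosis. The shares of these effects remain unresolved.

For each host, calculate R = knockout intensity / wild-type intensity, expecting R < 1. Include naive and activated normal cells as references. Then recalculate R among cells matched for division number and DNA content. A return to one suggests reduced cycling, whereas a persistent deficit favors reduced repair signaling.

The condition of the DNA requires its own assay. Around day five, measure abasic sites in sorted populations with an aldehyde-reactive probe, and stain for cleaved caspase-3. Weak γH2A.X with both of these elevated indicates failed repair.

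Because reports are mixed, investigators should verify the direction in their own model. Defects in later repair steps can leave breaks open and raise the signal.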